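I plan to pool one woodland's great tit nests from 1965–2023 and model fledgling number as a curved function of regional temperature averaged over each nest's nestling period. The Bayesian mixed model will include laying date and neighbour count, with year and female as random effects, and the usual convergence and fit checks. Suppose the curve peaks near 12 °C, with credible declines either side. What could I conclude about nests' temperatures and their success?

Your temperature begins as a regional reading and becomes a nest's value only through that nest's dates. It therefore carries both differences between springs and differences between early and late broods, which raises the possibility that good and bad years alone draw the curve. However, your year effect absorbs success shared across a season, and with many nests per year it is well estimated, so the curve draws substantially on contrasts within years. Laying date also accounts for the general seasonal decline. A spurious peak would need poor years at both temperature extremes to outweigh that within-year information, which seems unlikely. Adding annual means of temperature and its square would check this directly.

Some information is lost on the way. Regional averages omit box microclimate, brooding and brief extremes, which would more likely blur a peak than invent one. Meanwhile, temperature reaches fledgling number partly through caterpillar supply and foraging conditions, and travels with rainfall. Those routes could account for much of the effect, which limits the explanation without undoing the association.

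You could conclude that broods whose nestling periods averaged about 12 °C regionally fledged the most young, and that those reared in colder or warmer periods fledged fewer, allowing for laying date, neighbours, year and female. Report the peak's credible interval and the predicted loss of fledglings on either side. This supports an intermediate ambient temperature being associated with greatest success in this woodland, though it does not identify a physiological optimum inside the nest.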